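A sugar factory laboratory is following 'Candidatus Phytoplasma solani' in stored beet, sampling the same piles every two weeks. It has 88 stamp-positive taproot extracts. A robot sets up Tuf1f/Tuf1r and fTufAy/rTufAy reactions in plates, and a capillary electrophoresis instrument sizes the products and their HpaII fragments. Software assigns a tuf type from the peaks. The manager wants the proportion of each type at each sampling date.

Question 1. Will sensitive capillary detection ensure that nearly every root is typed?

No. The instrument can only measure what the PCR produces, and these primers may fail in almost half of infected taproots. A well without a product near 940 bp represents an untyped infection.

Question 2. What should happen to wells with tiny or absent peaks?

Before repeating the plate or extracting again, transfer the corresponding original extracts to a new plate. Amplify with fusAF1/tufBR1, then run a semi-nested round with fusAF2/tufBR1. This can leave only a few roots untyped. Support for that expectation is limited, so log each system's yield by date, and retain double failures as partial genotypes.

Question 3. Can the software's tuf-b calls be accepted?

They need another digest, because HpaII does not distinguish tuf-d from tuf-b on either a gel or a capillary. Cut separate aliquots with HpaII at 37°C and TaiI at 65°C. Give the software tuf-a, tuf-b and tuf-d reference traces for each primer system, since their amplicon lengths differ.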